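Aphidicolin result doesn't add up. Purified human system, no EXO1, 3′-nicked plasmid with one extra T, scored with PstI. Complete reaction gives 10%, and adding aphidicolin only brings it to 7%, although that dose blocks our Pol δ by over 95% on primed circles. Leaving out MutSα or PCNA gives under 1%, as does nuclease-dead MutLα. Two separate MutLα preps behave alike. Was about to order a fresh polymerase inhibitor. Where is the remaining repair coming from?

My best bet is that much of that 7% isn't repair, so hold off on the order. PstI can nick the strand without the extra T at an unrepaired site. If MutLα has nicked the T-bearing strand within about five nucleotides of the mismatch, the molecule breaks into the same fragments as repaired DNA. This is most likely without EXO1 and with manganese, and may be smaller with magnesium alone.

Your controls all remove MutLα incision, so they look clean either way. I'd run reactions without Pol δ and without dNTPs (keeping ATP), each with and without aphidicolin, leaving everything else unchanged.

- If the signal needs neither, it isn't repair synthesis. Digest a supercoiled version of your heteroduplex with PstI alone and look for nicked circles, then confirm with oligo heteroduplexes nicked near the T. You can also map the incisions on a denaturing gel before digestion, and see whether ligase alone can seal the product.
- If both omissions abolish it, it's residual Pol δ, which can finish a short patch even when slowed by 95%. Aphidicolin competes with dCTP, so lower that to about 10 µM and take points at 2, 5, 10 and 20 minutes, with matched DMSO controls.
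- If it needs dNTPs but not Pol δ, a prep carries another polymerase. Two matching MutLα preps make the shared proteins better suspects. Test each for incorporation on gapped DNA, and try ddTTP, which strongly inhibits the aphidicolin-resistant Pol β.
- If it needs Pol δ but not dNTPs, suspect its proofreading exonuclease trimming off the T after incision, and test an exonuclease-deficient version.

A substrate with the extra T on the continuous strand is a good cross-check, because correcting it requires adding a nucleotide. A C-C mismatch is also much less prone to the PstI artifact, though not immune, and MutSα recognizes it less well.

Use Pol δ omission as your standard background from now on, since it is cleaner than any inhibitor. Subtract it and report both raw values. If it gives 7%, your synthesis-dependent repair is roughly 3%. That is approximate, because Pol δ may truly repair some molecules that count as background without it.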